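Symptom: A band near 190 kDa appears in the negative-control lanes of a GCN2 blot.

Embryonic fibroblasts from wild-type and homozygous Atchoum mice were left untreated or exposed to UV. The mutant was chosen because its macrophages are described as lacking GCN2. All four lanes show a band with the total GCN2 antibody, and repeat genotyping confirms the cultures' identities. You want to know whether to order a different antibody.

Add fibroblasts with a validated GCN2 deletion, such as the exon 12 deletion, to the same gel before judging the antibody. Atchoum fibroblasts can contain GCN2 whether irradiated or not. The mutation changes base six of intron 2 and spares every coding exon, so absence in macrophages does not guarantee absence elsewhere.

Prepare all three genotypes untreated and after 50 mJ/cm² of UV with 30 minutes of recovery. Lyse directly in denaturing buffer, and probe parallel membranes for total and phosphorylated GCN2.

If the band disappears only in the deletion, keep the antibody, because it is detecting residual GCN2. Divide the loading-normalized Atchoum signal by the corresponding wild-type value to estimate how much remains, and make the deletion your negative control. If the band appears in the deletion too, suspect cross-reactivity.

The amount in Atchoum fibroblasts is not well established, and assay sensitivity could contribute to the apparent difference from macrophages, so measure it yourself. Normal migration does not prove that the protein is intact or functional.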